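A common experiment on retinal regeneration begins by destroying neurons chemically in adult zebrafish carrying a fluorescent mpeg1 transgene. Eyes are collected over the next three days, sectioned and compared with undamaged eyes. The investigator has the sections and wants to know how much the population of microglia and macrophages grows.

Write the fluorescent count as F = N × p, where N is the number of cells and p is the proportion with visible reporter. The measured fold change is then the true fold change multiplied by p(injured) / p(control).

Healthy retina has p close to one. Soon after a destructive lesion, however, many macrophage-like cells lack mpeg1:mCherry signal. The proportions do not cancel, and the increase comes out too small.

To estimate N directly, immunostain for L-plastin and count every intact DAPI-stained nucleus within positive cytoplasm, regardless of the transgene. Leave out engulfed pyknotic nuclei. Express the result per 100 µm along the base of the outer nuclear layer, since injury changes retinal thickness.

This broader marker also admits neutrophils, so examine adjacent sections with Mpx antibody and H&E at each collection time. Scarce Mpx staining and mostly vacuolated, debris-laden cells support reading the total as microglia plus macrophages. Failing that, subtract neutrophils or call the total leukocytes.

The size of p after injury is not established. Estimate it at each time as double-positive cells divided by L-plastin-positive cells.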